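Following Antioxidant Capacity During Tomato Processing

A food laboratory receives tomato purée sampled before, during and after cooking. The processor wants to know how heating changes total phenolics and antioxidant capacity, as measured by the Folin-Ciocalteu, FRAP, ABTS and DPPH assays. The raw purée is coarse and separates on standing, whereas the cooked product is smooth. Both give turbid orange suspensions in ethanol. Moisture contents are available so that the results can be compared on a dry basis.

A result obtained by clearing these suspensions and assaying the liquid could understate the response and distort the effect of cooking. Particles can retain reactive material even after ultrasonic extraction. Removing them first may lower Folin values by about a fifth to a third, with substantial losses in FRAP and ABTS and smaller ones in DPPH. Fast centrifugation loses at least as much as filtration. Because the loss varies among samples, no fixed factor corrects it, and close replicates do not expose it.

The essential precaution is to let the reaction precede clarification.

1. Sonicate one volume of purée, weighed beforehand, with four volumes of ethanol for 30 minutes.
2. Resuspend the fine solids before every dilution or transfer.
3. Carry out the entire colour reaction on the turbid aliquot, staggering tubes so that slow filtration does not alter reaction times.
4. Pass the reacted mixture through 0.22 μm Nylon 66 and measure at once, using 760 nm for Folin.
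5. Process standards and reagent blanks likewise. For Folin, gallic acid equivalents equal dilution factor × (blank-corrected absorbance − intercept) / slope. Convert these to a dry basis.

Support for this procedure is limited, so it must be verified for tomato. Compare reacted standards with and without filtration, since dye retained by the membrane would resemble antioxidant activity in ABTS and DPPH. Include a filtered sample blank lacking colour reagent, and confirm that two dilutions agree. Divide representative extracts, including raw and fully cooked ones, and calculate the percentage shortfall as 100 × (1 − result clarified before / result clarified after). Recovering a soluble spike cannot replace this check.

If the shortfall is negligible, prior clarification is acceptable. Otherwise, values obtained that way describe only the clarified fraction. In either order, Folin also detects ascorbate and other reductants, so additional colour need not be wholly phenolic.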